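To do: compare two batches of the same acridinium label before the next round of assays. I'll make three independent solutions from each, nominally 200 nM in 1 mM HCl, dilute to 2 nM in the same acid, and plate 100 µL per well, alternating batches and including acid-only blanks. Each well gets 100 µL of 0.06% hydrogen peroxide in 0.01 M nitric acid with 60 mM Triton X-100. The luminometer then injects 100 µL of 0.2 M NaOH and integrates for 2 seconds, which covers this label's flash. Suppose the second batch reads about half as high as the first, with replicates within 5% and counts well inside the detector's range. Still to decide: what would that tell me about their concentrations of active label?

The second batch would contain about half as much active label as the first at the same nominal concentration. A twofold gap is far beyond the 5% scatter among independent solutions.

Light output should be proportional to active label here, since peroxide and base are in huge excess, the whole flash is collected and the detector is in range. Could uptake into Triton micelles bend that relationship? It would require enough label to crowd the micelles or compete for them. The final 300 µL contains about 0.7 nM label and 20 mM Triton, well above its critical micelle concentration. At roughly 100 to 150 molecules per micelle, that gives around 150 µM micelles, or about 200,000 per label molecule. Each label molecule therefore sees the same environment in either batch, and any effect on light yield cancels in the ratio.

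I'll take the blank-subtracted ratio as the relative active concentration, and use about twice as much of batch two to match batch one's signal.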